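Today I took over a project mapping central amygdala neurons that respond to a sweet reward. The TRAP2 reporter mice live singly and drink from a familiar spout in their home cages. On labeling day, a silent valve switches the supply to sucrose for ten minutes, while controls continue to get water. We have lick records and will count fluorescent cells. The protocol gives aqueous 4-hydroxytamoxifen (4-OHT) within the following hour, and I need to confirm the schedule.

Would waiting longer buy me anything? It helps with injected formalin, where handling and the needle activate the amygdala briefly and the pain-related activity outlasts them. Here a valve presents the stimulus without anyone touching the mouse, so there is no delivery response that needs to fade. Waiting five hours would mostly cost me the neurons engaged by a short drink. I'll keep the early dose, give 4-OHT identically to both groups, and compare sucrose with water at matched section levels, counting each mouse once.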